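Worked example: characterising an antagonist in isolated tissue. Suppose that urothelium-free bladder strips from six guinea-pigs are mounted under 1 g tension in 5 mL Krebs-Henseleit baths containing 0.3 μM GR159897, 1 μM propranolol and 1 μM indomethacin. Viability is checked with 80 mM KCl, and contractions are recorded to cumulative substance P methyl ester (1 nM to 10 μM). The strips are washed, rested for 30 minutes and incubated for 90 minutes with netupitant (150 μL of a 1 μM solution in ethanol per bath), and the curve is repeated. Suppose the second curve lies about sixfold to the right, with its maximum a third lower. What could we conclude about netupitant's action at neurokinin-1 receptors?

The transducer records force, which depends on both receptor activation and the muscle's ability to contract. Anything that weakens the muscle can lower the maximum and, by using up receptor reserve, move the curve rightwards.

Adding 150 μL to 5 mL gives about 30 nM netupitant, a plausible blocking concentration, but also about 3% ethanol, or roughly 0.5 M. That is some thirty times the usual 0.1% solvent level, applied for 90 minutes. At this concentration ethanol can substantially disturb calcium entry and smooth muscle contraction, so it could plausibly account for the lost maximum and some or all of the shift. The first curve was obtained without it, and the initial KCl response cannot reveal later depression.

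Desensitisation after 10 μM agonist, or tissue decline, could contribute too, although two hours of recovery makes these lesser concerns. Even an inactive drug could thus produce a lower, right-shifted second curve.

The result cannot establish netupitant's potency or show insurmountable neurokinin-1 antagonism. Real blockade is likely to contribute, but its share is unknown. The experiment should be repeated with 5 μL of a 30 μM stock, giving 0.1% ethanol, alongside time-matched vehicle strips and a closing KCl or carbachol challenge. Only the change beyond those controls can be assigned to netupitant.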